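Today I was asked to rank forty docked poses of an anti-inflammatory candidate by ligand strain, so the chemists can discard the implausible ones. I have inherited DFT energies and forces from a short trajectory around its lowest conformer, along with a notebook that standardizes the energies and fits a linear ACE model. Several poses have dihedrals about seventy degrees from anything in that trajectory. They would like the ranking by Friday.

Those twisted poses require extrapolation, so standardizing worries me. Removing the mean tells ACE that atomizing the ligand costs nothing, and a strained torsion could then look favorable. I'll compute ground-spin-state free atoms with matching DFT settings, freeze the one-body terms at those energies, and fit forces alongside each total minus its atomic sum. Centering and the intercept both go. My test error will probably rise a little, which I accept. Support for this is still slim, so I'll scan the most twisted dihedral with DFT before sending any ranking.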